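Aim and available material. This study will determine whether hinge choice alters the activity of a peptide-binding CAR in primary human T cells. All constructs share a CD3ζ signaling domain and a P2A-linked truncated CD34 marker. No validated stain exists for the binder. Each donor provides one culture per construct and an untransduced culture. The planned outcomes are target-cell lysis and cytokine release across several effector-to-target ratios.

CAR protein will be verified before any normalization to CD34. The marker can accumulate while the receptor is nearly absent, even in just one of two similar constructs, so matching on CD34 alone could misattribute an expression failure to hinge function. Evidence for this problem is limited, and its cause and frequency are unknown. We will therefore examine every final construct.

**Sampling.** Around day five, we will measure CD34 by flow cytometry, then wash and lyse about five million cells per culture, including the untransduced control. A known expressing CAR and marker-free versions will be included where available.

**Detection.** Equal protein amounts will be run on a reducing gel and blotted with an antibody against cytoplasmic CD3ζ, initially at 0.2 µg/mL. GAPDH can migrate near small CARs, so it will be detected with a different antibody species and fluorescence channel.

**Band assignment.** All T cell lanes should contain endogenous CD3ζ near 16 kDa. The CAR will be identified as a heavier band, absent from untransduced cells, at about 0.11 kDa per residue plus glycosylation. Much larger bands will be flagged as possible uncleaved CAR-marker fusions.

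**Quantification.** From unsaturated images, we will calculate (CAR signal ÷ GAPDH signal) ÷ CD34-positive fraction. This approximates relative expression per transduced cell. It has no validated threshold and does not demonstrate surface display.

**Decisions.**

- If expression is comparable, we will equalize CD34-positive fractions with untransduced cells and base effector-to-target ratios on CD34-positive counts.
- If expression differs substantially, we will report the functional comparison as confounded.
- If CAR is faint or missing despite good CD34 and endogenous CD3ζ, we will record an expression failure and will not compensate with extra cells. We will sequence the plasmid and test it without the marker cassette. If expression and function return, the hinges will be compared marker-free, or in another shared format that we verify again.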